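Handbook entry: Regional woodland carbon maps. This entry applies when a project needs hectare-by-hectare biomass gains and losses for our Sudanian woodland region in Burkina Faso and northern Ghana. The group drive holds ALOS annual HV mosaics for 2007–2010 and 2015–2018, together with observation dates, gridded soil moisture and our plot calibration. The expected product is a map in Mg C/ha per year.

Most people first regress out soil moisture. However, stripes between paths can track moisture poorly, probably partly owing to the provider's own adjustments, and survive as false change.

1. Calculate yearly percentage change in one-hectare linear power for all 16 early–late pairs, because bad acquisitions show up repeatedly.
2. Split the maps by days between acquisitions within windows 240 km across track by 90 km along, to isolate path combinations.
3. Record each segment's first and third quartiles, which catch large anomalies, and its share of wooded pixels above the all-pair median, which catches subtle ones.
4. Flag segments with any statistic outside the window's 10th–90th percentiles, so that comparisons stay local.
5. Step the window by thirds and mask areas flagged in most windows, so that no single placement decides.
6. Composite backscatter and dates, weighting years by surviving pairs, because equal weights merely dilute errors.
7. Convert to biomass, subtract and divide by each pixel's interval, since dates vary.
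8. Inspect seams, stable sites and known clearings, because the accuracy gain is unmeasured. Bias common to a whole period will remain.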